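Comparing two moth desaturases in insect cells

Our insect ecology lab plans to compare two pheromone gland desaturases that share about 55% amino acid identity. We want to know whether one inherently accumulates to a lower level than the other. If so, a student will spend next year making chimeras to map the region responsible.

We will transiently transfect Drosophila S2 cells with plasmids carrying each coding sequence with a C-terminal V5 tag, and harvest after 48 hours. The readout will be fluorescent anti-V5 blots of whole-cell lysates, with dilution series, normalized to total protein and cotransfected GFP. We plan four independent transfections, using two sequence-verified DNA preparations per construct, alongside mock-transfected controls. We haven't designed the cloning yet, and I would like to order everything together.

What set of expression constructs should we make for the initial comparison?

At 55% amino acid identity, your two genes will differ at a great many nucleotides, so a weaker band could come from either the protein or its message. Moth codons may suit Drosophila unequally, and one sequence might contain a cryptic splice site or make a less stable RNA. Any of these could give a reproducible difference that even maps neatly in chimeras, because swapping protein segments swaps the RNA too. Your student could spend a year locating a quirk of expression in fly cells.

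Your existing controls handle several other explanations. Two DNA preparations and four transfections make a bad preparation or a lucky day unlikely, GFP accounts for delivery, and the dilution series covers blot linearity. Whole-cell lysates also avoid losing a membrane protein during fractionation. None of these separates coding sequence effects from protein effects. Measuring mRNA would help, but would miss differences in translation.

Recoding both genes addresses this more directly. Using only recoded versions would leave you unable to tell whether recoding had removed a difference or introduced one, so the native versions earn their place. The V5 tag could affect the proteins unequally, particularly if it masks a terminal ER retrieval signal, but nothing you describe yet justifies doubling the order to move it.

Part of each message also comes from the plasmid, so can we assume that its effect cancels? A 5′ untranslated region can pair with the coding sequence downstream, and these genes offer it very different partners. One desaturase could therefore look scarce behind one leader and accumulate well behind another. Recoding might happen to relieve that, but only changing the leader tests it directly.

Since you want a single order, I would make eight constructs, placing the native and recoded versions of both genes in each of two S2 vectors with different 5′ untranslated regions. Check the actual leader sequences, because differently named plasmids can share one, and hold the start context and V5 tag constant throughout.

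Test them together and calculate the ratio between the desaturases for each vector and coding version. If the gap vanishes in either vector, you should not call either protein inherently poorly expressed. Commit the student to chimeras only if the same enzyme stays clearly lower in both vectors and after recoding.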